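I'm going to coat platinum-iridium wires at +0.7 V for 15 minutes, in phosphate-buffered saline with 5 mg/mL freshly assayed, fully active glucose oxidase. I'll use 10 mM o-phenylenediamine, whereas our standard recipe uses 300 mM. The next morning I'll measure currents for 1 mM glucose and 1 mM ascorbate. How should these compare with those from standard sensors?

Stale enzyme would be most people's concern, but your assay disposes of that.

Look instead at the dilution of the material that both builds the barrier and traps the catalyst. Growth that stops upon sealing can deliver a good barrier from a thin supply, but nothing obliges it to trap as much. If it traps less, the wanted signal shrinks while the leak stays constant.

For your wires, that would mean an ordinary ascorbate current, about 0.1–0.3% of the bare value, beside a much smaller glucose current. The blocking figure would make them seem as selective as ever.

Active enzyme loading can drop sharply at 10 mM, even with thirty times as much enzyme per monomer. Be prepared for roughly fiftyfold lower sensitivity, and correspondingly worse relative interference. The reason is unproven and other groups' results are mixed, so coat several 300 mM controls that day and compare ascorbate-to-glucose current ratios.

If the loss appears, return to 300 mM and dilute only in tested steps. To save material, try 1 mg/mL enzyme first, which at that concentration can preserve full sensitivity.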